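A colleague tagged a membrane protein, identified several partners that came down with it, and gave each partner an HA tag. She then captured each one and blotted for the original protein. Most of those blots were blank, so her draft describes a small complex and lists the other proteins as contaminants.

Such blanks can arise with real subunits, possibly because tags are buried or complexes separate during capture. They cannot justify exclusion. She should run mildly solubilized membranes on native gels and accept partners that repeatedly migrate with the bait and specifically co-precipitate either way. An untagged lane is essential, as anti-HA background can mimic a large complex. Detergent can also dislodge individual subunits, so a missing band calls for less detergent before any retagging, rejection or demotion to mere association. Reports are mixed, so she should verify this approach with a known subunit.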